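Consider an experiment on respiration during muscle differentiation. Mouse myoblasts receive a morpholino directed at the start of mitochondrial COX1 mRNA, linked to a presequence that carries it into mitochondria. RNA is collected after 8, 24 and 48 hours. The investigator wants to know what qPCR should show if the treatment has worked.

Most people would first predict unchanged RNA, since morpholinos do not cleave. Yet in cultured human cells, blocking COX1 this way can lower its mRNA rapidly and strongly, although isolated mitochondria show no loss. Evidence is narrow and findings are mixed, so test whether myoblasts follow suit.

Confirm silencing by labeling new mitochondrial proteins under emetine. Then calculate 2^(−ΔΔCt), where ΔCt is target minus reference and ΔΔCt is treated minus control. Use both a nuclear reference and several untargeted mitochondrial transcripts. A fall against both within 48 hours, with stable mitochondrial DNA, indicates selective loss and should not be dismissed as toxicity.

To explore the cause, include a morpholino binding about 200 nucleotides in, and verify that it spares synthesis and RNA. Also measure both after thiamphenicol, alone and with the blocker. Impaired translation is the proposed explanation, but ribosome inhibitors lower, raise or spare COX1 mRNA in different laboratories, for unknown reasons.

Measure any further target separately, because another transcript may be silenced without declining.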